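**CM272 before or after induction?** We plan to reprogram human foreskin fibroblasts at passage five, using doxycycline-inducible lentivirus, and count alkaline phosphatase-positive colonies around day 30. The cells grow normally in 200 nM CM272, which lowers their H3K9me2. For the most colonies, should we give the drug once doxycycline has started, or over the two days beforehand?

**Best answer:** You are pairing an additive with a viral vector, which can go badly if the additive stirs up defences against that vector. CM272 does induce interferon response genes, and that is probably why adding it after Sendai transduction can leave no colonies at all. But that conflict needs a vector that must go on replicating its RNA. Your lentivirus is integrated into the genome, and the drug doesn't change its transgene expression.

So go ahead, and take your second option, since later treatment helps slightly less. Give 200 nM for the 48 hours immediately before doxycycline. Leave no gap, because H3K9me2 recovers within two days of withdrawal. Expect roughly three times as many colonies per cell seeded as with vehicle, appearing at the usual time.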